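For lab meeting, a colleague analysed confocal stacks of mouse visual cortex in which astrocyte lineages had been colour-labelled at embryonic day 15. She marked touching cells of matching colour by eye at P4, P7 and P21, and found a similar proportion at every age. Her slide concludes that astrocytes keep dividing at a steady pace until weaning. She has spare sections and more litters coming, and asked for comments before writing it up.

The counts are plausible, but the conclusion should be withdrawn. Around 20% of labelled astrocytes can be expected in such doublets at each of these ages, even though division is nearly over by P21. As the cortex matures, fewer pairs are born, but sisters also drift apart less, and some apparently remain neighbours. A level count can therefore conceal a collapse in proliferation. She needs to measure birth and separation independently.

She should first tighten the scoring. Sisters must share a colour combination with a frequency below 2% and lie within 600 µm, a limit to calibrate against the spread of her rarest labels. A doublet is two sisters closer in three dimensions than the mean nuclear diameter, roughly 6 µm. She should compute 100 × cells in doublets / labelled astrocytes scored for each mouse, keeping P21 to show what outlasts proliferation.

The most urgent addition is Ki67 staining of the spare sections. Very few P21 astrocytes should be positive, and some doublets will probably be negative at P4 to P7 too. A negative stain does not date the division, however.

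The new litters should receive EdU either 24 or 48 hours before collection, at both P4 and P7. Spacing between EdU-positive sisters should be wider after 48 hours if they move. Slowing will appear as distinctly tighter spacing at P7, below one territory diameter on average.

Finally, she should plot doublets and EdU-positive pairs by depth. Her interpretation requires matching distributions, whereas doublets are likely to span the cortex and EdU-positive pairs to favour its upper layers.

The revised slide should take division from EdU or Ki67 and present doublets as anatomy. The 20% benchmark has narrow support and shifts with the cutoff, so she should vary hers. Stalling should be worded as an inference, since she has not watched the cells move.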